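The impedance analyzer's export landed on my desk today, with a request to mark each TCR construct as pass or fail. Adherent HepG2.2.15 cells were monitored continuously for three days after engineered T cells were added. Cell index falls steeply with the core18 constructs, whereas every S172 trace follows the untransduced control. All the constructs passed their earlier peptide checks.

Every electrode carries the same low-envelope line, and no S172 construct has recognized it. Continuous recording cannot compensate for insufficient presentation, so I'm marking those constructs unresolved. Antigen supply, avidity and host cell could all contribute; the cause remains uncertain.

My next plate adds HepG2-SML for more envelope and S-transfected, HLA-A2-positive HeLa for a different lineage, each with an antigen-free partner. I'll collect supernatants for IFN-γ too. A construct earns a fail for inactivity only by sparing targets that another S172 construct specifically attacks.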